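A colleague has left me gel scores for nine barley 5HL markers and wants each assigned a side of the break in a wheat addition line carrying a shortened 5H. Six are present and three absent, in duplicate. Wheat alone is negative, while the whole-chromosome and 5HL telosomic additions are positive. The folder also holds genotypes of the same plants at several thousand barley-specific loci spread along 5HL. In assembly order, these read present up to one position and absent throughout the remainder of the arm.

What I need to know is whether this chromosome holds one continuous stretch of the arm. With stocks described only under the microscope, that is an assumption. A tiny distal segment may have rejoined the broken end, making its markers look close to the centromere. Such stocks need comparison with less deleted lines, where a supposedly proximal marker going missing exposes the trouble.

Here the folder answers the question. Thousands of loci cover the arm, and the calls switch from present to absent once, with no block of positives farther out. A lone negative marker near the telomere would not have persuaded me, since it could easily fall outside a fragment. Dense coverage does, especially as it comes from the plants that supplied our DNA. I am also not relying on a published fraction length to locate the break.

This line is enough, and I have no reason to grow others. The six present markers go on the centromere side and the three absent ones on the telomere side. I will define the boundary by the last retained and first missing loci in the genotype file.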